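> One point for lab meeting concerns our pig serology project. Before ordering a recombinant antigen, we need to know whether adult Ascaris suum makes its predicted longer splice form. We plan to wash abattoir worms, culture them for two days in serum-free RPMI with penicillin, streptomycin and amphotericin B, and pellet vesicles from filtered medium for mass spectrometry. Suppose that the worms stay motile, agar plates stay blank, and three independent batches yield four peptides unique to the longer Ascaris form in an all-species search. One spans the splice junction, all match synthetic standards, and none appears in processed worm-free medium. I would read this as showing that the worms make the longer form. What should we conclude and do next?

What else could put those four peptides in the pellet? The worms come from a pig's intestine, so host protein and microbes are the first candidates. Blank plates do not exclude anaerobes or organisms inside the worm gut, and a resistant bacterium doubling every four hours could multiply about four thousandfold in two days. That would matter if you were attributing an activity or a common metabolite to the worm. Here, though, the sequence identifies the maker. A pig, feed or microbial protein would have to supply four peptides that an all-species search assigns only to the longer Ascaris form, including its splice junction. Even allowing for unsequenced organisms, that is not credible.

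Could the matches be statistical accidents? At a 1% false discovery rate, ten thousand identifications include about a hundred wrong ones, so a lone junction hit would be weak. Four peptides from one form, supported by three independent batches and synthetic standards, remove that worry. Contamination from reagents, or general carryover of the standards, should also show up in the processed worm-free medium, which is clean.

Then there is the culture itself. These are large worms, and over 48 hours they may deplete glucose, acidify the medium and shed damaged tissue while still moving. Females also release eggs, although filtration removes those intact. Leakage could put protein in the pellet without true vesicle secretion, but it would still be Ascaris protein, and your claim does not depend on its export route. Stress might alter how much of the longer form is made, so these data would not establish its abundance inside a pig. They would still show that adult worms can splice and translate it, and whether infected pigs raise antibodies to it is what the recombinant is meant to find out.

None of these alternatives undermines your reading, and I would be very confident in it. Tell the lab meeting that adult Ascaris suum makes the longer form, and order the antigen.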